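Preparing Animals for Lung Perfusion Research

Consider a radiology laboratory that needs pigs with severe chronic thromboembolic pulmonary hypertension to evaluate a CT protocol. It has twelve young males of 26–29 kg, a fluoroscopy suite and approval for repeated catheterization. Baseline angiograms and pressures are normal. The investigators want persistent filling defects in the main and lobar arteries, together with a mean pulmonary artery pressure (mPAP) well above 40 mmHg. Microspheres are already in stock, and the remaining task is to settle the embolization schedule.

A model made quickly with those microspheres would put the obstruction in the wrong vessels and probably leave mPAP under 40 mmHg. Beads travel to the periphery. Adding silk snippets of 1.5–3 cm still tends to yield mild hypertension while risking acute right ventricular failure, and blood clot is lysed.

The decisive choice is to use long silk. It stays in the large arteries, probably by tangling, and acquires a fibrin coat. Extra short pieces should not be assumed equivalent. No clot carrier, beads, nitric oxide synthase inhibitor or ligation is required.

Prepare thirty 15 cm lengths of sterile size 0 silk for each sitting, of which 15–30 will normally be needed. Ventilate the anesthetized animal with room air and maintain normocapnia. Advance a long 6 Fr sheath into the left pulmonary artery, exchange its valve for a Y-connector, and pass a fine catheter to follow pressure. Put one length in a 10 mL syringe of saline, expel it forcefully, and repeat. Allow about an hour.

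One week later, treat the right lung, delivering past the early cranial lobe branch so that it remains open to diverted blood. After another week, return to the left. End these three sittings once mPAP passes 40, 45 and 50 mmHg in turn. A fall in cardiac output, a mean systemic pressure under 60 mmHg or total occlusion on angiography ends the sitting immediately.

After four more weeks, mPAP should be around 50 mmHg. Calculate resistance as (mPAP − left ventricular end-diastolic pressure) / cardiac output, since wedge pressure may be unreliable. Confirm central plugs angiographically and at necropsy, and seek medial thickening in the open lobe's arterioles.

Experience with the technique is narrow, so check the first animals before committing the rest, and anticipate some deaths. Silk also causes inflammation and is an imperfect imitation of organized thrombus.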